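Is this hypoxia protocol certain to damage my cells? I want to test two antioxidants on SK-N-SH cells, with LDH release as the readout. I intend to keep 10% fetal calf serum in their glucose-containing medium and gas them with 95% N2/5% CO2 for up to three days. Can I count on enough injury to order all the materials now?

**Best answer:** That is the right default, since removing serum can abolish most hypoxic injury in this line. Labs get differing results, though, so run a pilot before ordering.

Seed equally, expose cells to hypoxia and normoxia with and without serum, and read LDH at 24, 48 and 72 hours. Give every condition its own cell-free blank and lysis maximum. With serum, expect injury from about 48 hours.

Keep full serum if it gives more injury above its normoxic control. If serum-free injury is clear and at least as large, use whichever medium suits you.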